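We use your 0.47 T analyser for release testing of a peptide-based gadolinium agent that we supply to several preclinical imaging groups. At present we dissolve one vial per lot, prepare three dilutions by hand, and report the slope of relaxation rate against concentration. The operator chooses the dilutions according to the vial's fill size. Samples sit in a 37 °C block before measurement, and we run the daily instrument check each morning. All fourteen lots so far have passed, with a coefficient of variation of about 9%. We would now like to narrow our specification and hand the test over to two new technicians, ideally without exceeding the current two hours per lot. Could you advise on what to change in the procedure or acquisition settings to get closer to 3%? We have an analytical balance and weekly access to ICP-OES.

Start with sample preparation, since hand dilutions and vial fill variation are the likeliest causes.

Reconstitute and dilute by weight to fixed targets, such as 0.1, 0.25 and 0.5 mM, plus a blank. Calculate relaxivity from the stock's gadolinium concentration by weekly ICP-OES, run in triplicate, and report content per vial separately.

Some peptide agents self-associate, raising relaxivity with concentration, so operator-chosen dilutions could add scatter. Check once from 0.02 to 2 mM with replicate blanks, dividing each blank-subtracted rate by its concentration. If the values rise, specify relaxivity at a stated concentration.

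Use identical sample volumes, equilibrate for ten minutes, and confirm 37 °C in a dummy tube inside the probe. Use inversion recovery with ten delays and a recycle delay of at least five times T1. Measuring the slow blank once per buffer batch helps you stay within two hours.

Before narrowing the specification, have each technician test one lot on three days alongside a gadoterate control. If rereading a tube varies by more than about 1%, investigate temperature and acquisition first.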